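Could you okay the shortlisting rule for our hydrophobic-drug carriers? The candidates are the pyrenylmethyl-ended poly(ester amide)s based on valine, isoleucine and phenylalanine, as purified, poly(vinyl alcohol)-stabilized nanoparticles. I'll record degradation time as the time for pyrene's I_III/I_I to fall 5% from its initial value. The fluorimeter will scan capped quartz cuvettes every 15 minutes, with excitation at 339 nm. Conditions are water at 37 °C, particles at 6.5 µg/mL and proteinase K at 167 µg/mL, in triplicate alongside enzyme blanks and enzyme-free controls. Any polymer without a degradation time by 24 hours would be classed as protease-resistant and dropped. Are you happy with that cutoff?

The 5% threshold depends on how far your ratio can move, so think about why it moves in ordinary pyrene. The free molecule is highly symmetric, which makes its first vibronic band weak. Polar surroundings strengthen that band relative to the third, so I_III/I_I drops substantially when pyrene leaves a hydrophobic particle for water.

Your reporter is a pyrenylmethyl end group. Substitution breaks that symmetry, making the first band more allowed whatever the solvent, and generally compresses the polarity response. Some sensitivity may survive, but you can't assume the range of free pyrene. Cleavage won't restore the parent molecule either, since it gives pyrenemethanol or a labelled fragment, which could stay associated with particle remnants or poly(vinyl alcohol). A polymer could therefore be thoroughly digested without its ratio falling 5%. That risk may also differ among your candidates, because the phenylalanine fragments, for instance, may hold the label more tightly.

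The rest worries me much less. Capping deals with evaporation, enzyme blanks cover background fluorescence, and enzyme-free controls reveal spontaneous hydrolysis or drift under repeated illumination. Proteinase K may lose some activity overnight, but you start with about 25 times as much enzyme as particle by mass. None of those controls, however, shows what a degraded sample looks like. A resistant polymer and an unresponsive label would both give flat triplicates, and your rule discards both.

So I wouldn't approve the cutoff yet. First, fully hydrolyse a portion of each particle preparation with base, return it to assay pH and concentration, and compare its ratio with intact particles in the same medium, using enzyme-containing blanks as appropriate. If all three fall by well over 5%, comfortably beyond replicate scatter, keep the rule, reading a flat trace as no detectable release of the label into water. If any barely moves, abandon the ratio for this comparison and shortlist all three by molecular weight loss on size-exclusion chromatography, using scaled-up 24-hour digests.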